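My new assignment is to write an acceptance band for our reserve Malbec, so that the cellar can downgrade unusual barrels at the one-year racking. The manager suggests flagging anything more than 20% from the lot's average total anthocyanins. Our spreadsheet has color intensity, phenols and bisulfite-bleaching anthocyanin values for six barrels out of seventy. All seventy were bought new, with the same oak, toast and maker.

Anthocyanins calculated by subtracting bisulfite-resistant color can have a 30–50% coefficient of variation (CV) among matched year-old barrels, around tenfold that of phenols. A 20% band could therefore reject half our ordinary barrels or more. Even centering it within 15% takes n = (t × CV/15)², or about thirty barrels at a 40% CV and 95% confidence.

I'll first run pH-differential and bleaching assays on shared samples. Limited evidence suggests the former can stay below 10%, for unknown reasons. Then I'll set the count and band from the spread I actually measure.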